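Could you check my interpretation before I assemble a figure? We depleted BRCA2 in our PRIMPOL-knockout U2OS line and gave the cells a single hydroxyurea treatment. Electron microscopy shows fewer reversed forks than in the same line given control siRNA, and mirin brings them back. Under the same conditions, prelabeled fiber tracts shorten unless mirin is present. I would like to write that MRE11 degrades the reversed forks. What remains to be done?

A hasty verdict that the rescue is uninterpretable would throw away a sound conclusion. Mirin rescue becomes ambiguous when forks can avoid reversal through PRIMPOL repriming, especially after a genotoxic pre-dose has boosted that pathway. Mirin then suppresses detectable gaps and may push those forks toward reversal. Your cells have no PRIMPOL, so that route is unavailable, and the usual reading applies.

Go ahead with the figure. Plot the reversed-fork frequency for control cells, BRCA2-depleted cells and depleted cells given mirin, showing each independent replicate. Put the corresponding tract lengths alongside, since they show loss of nascent DNA by a separate measurement. Include your routine blot confirming the depletion, and give the drug concentrations and treatment times in the legend.

You have low reversal and shortened tracts, and mirin corrects both. You can therefore write that the results support MRE11-dependent degradation of reversed forks after BRCA2 depletion in this line. That claim needs no additional microscopy conditions.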